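On 10% native gels of purified human complex II assembly proteins, the small, disordered protein SDHAF4 shifts complexes far above their summed mass and forms its own ladder of oligomers. Adding up the masses of proteins detected in a band can therefore identify the wrong complex.

SDHA, SDHAF2 and SDHAF4 total roughly 100 kDa. Yet SDHA–SDHAF2–SDHAF4 and SDHA–SDHAF4 run near 150 kDa, while SDHA–SDHAF2 and one SDHAF4 oligomer run near 100 kDa. Disorder is a possible explanation, as is charge.

A cellular 100 kDa band containing SDHA and SDHAF2 is probably SDHA–SDHAF2. SDHAF4 in that band needs its own test. It forms a ladder when overexpressed in human hPheo1 cells, but this isn't established at natural levels.

Results differ between labs, with some placing all three complexes below 100 kDa or assigning bound SDHAF4 to the 100 kDa band, so check your own system.

Run a dilution series of the small protein, each partner alone, and purified complexes of verified composition beside your extract on one gel. Keep transient complexes cold, and blot whole lanes for every component. Commercial size markers can mislead.

Membrane proteins, especially small ones, also shift with detergent and lipid. On blue native gels, the yeast carrier AAC3 can roughly double in apparent mass while remaining monomeric. For membrane proteins, match the extract's detergent and lipid, or spike the standard into the extract, before discounting a candidate. Such effects aren't established for soluble SDHA complexes.

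Then act on what you see.

1. If a complex runs away from its summed mass, first try assigning bands by its measured position on that gel. A match supports an identity without proving it, since cellular complexes can contain other partners.
2. If the purified small protein gives a ladder, run it on a denaturing SDS gel, where one band by total-protein stain indicates self-oligomers. If a rung overlaps your band, prevent binding, for example by knocking out a required partner, while keeping the small protein's level comparable. If its signal persists there, it probably isn't from that complex. Disappearance supports binding.
3. If neither happens, summed mass is a fair guide for those complexes on that gel, unless a free partner overlaps them. SDHA–SDHAF2 runs near its mass, but free SDHA also runs there.

You don't need these standards to list a band's proteins without claiming binding, or to identify mature complex II by subunit blots and in-gel activity. Whether other small, disordered, highly charged or overexpressed proteins behave like SDHAF4 isn't established, so check them. Whatever the outcome, test binding by co-immunoprecipitation, and assign a complex only where migration and binding agree.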